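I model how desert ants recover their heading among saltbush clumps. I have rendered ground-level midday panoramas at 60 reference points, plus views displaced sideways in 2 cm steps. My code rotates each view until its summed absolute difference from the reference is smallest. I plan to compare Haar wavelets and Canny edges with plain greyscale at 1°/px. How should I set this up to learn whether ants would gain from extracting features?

First add a baseline with the sky set to zero in both stored and current views, leaving other intensities untouched. Use your renderer's mask, checking that it spares pale sand and that zeroing reduces sky-to-terrain contrast.

Plain greyscale is handicapped at midday, probably because huge sky-versus-bush differences make the match follow nearby silhouettes, which shift most. Edges and wavelet details discard uniform sky automatically. At 1°/px, zeroing it can lift pixels from about last to level with edges and ahead of wavelets. Report both baselines, but credit feature extraction only if it beats the adjusted one.

Run everything at 0.5, 1, 2 and 4°/px. Use first-level vertical Haar detail magnitudes, also trying horizontal details at coarse resolutions. Expect any wavelet lead at the finest setting, where distant plants retain detail.

Count errors above 22.5° as failures, report the displacement at which 10% of locations fail, and check other thresholds. Repeat with 5° and 10° of pitch and roll and an obstruction. These expectations rest on limited simulation evidence, so let your own measurements settle the ranking.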